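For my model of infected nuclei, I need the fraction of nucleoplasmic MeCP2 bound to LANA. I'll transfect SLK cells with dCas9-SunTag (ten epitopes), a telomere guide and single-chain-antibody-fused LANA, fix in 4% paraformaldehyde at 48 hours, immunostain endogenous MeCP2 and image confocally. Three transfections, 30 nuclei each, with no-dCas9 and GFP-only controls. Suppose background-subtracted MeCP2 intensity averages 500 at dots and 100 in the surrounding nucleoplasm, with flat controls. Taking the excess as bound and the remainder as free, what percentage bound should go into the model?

The tempting calculation is (500 − 100)/500 = 80%. That estimates the share of MeCP2 within a dot that is there in excess of its surroundings. Intensity reports concentration, so a fraction for the whole nucleoplasm also needs the volume that the dots occupy.

If that volume fraction is v, the excess share is 400v/(100 + 400v). As rough illustrations, dots filling 1% of the nucleoplasm would hold about 4% of the MeCP2 as excess, and dots filling 5% would hold about 17%. Segmented z-stacks would give the actual value.

Would that corrected value transfer to infection? Each dCas9 carries up to ten LANA fusions, and many dCas9 molecules line each telomere. The flat controls argue that recruitment depends on tethered LANA, but they cannot remove the effect of packing it so densely, which lets even weak binding produce bright dots. LANA also clusters on viral terminal repeats, but with different numbers, geometry and chromatin. The bound fraction depends directly on those things, and here I have set them by transfection. The remainder is not truly free either, since much MeCP2 sits on chromatin and some could be bound to untethered LANA.

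No percentage from this experiment should go into the model. I'll report fivefold enrichment at tethered LANA and treat the bound fraction as an unknown parameter until I can constrain it with volume-integrated measurements at native LANA dots in infected cells.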